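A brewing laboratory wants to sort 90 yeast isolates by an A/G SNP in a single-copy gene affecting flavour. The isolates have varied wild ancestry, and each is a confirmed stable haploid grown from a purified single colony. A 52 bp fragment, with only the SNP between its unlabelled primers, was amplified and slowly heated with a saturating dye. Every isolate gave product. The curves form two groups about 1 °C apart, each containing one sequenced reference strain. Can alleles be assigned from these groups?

The calling rule follows from which templates enter the tube and which duplexes leave it.

In a diploid heterozygote, two alleles amplify together. If one supplies a fraction p of the product, random reannealing gives a heteroduplex fraction of 2p(1-p), which is one half at balance. A variant under a primer on just one chromosome, even near the 5' end, can delay that allele. The heteroduplex shoulder then shrinks, and the curve approaches that of the well matched homozygote. This error requires two different alleles in the same reaction.

These isolates are pure haploids, and the gene has one copy. Each tube therefore holds one allele, so p is either 0 or 1 and the heteroduplex fraction is zero. Wild ancestry might put a mismatch under a primer, but any delay would apply to all the template in that tube. There is no second allele to overtake it, and every isolate did amplify.

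The finished molecules carry the primers' own sequences at both ends. Because only the SNP lies between them, just two products are expected. The one with a G:C pair is more stable than the one with an A:T pair, which accounts for the two groups. Ordinary comparison with the references is therefore correct.

1. Check that the no-template controls are clean and that each sample has enough signal for a clear melt.
2. Normalise fluorescence using regions on either side of the transition.
3. Plot the negative derivative against temperature, and read each peak position.
4. Compare each peak with the references from the same run. Call the higher group G and the lower group A.
5. Rerun any individual well whose signal is too noisy to place.

The laboratory can report these assignments directly, with no need to sequence the primer sites or replace the assay.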